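How much of the cholesterol that stimulated macrophages release into mouse serum leaves through the transporter ABCA1? Answer from experience with human serum, and you can be severalfold too high, possibly because mouse serum holds less of the transporter's preferred acceptor. A percentage that seems to describe an assay also describes the material it was established on.

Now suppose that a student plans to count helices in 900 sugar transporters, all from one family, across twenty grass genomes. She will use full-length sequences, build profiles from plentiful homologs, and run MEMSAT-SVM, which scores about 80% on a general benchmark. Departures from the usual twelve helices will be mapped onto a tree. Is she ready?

She too is expecting a percentage to survive a change of material. Her human serum is the diverse benchmark, and her mouse serum is a single family. If relatives share a helix that the program mishandles, a whole branch could look like an evolutionary novelty.

For transporters this is only a suspicion. In human GPCRs, though, this tool can get just half the counts right, despite its profiles and a famous fold. Even there, predictor results are mixed between labs.

A general score says little about one family, so she has a check to make. She should score several different algorithms on well-characterized transporters from each large subfamily, using her own pipeline. Then she should take counts from curated annotation or a consensus anchored in experimental topology, and inspect each departure from twelve before mapping it.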